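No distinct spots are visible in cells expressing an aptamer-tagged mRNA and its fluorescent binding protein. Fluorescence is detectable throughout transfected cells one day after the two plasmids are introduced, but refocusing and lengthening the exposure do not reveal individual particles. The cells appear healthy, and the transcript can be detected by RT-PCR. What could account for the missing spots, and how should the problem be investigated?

The likeliest cause is excess unbound fluorescent protein masking the spots, and longer exposures only raise that background and blur moving particles. Reduce the binding-protein plasmid 5- to 20-fold, or use a weaker promoter, and examine the dimmest cells with a high-NA oil objective at 50 to 100 ms. Include a protein-only control. With Pepper and a tDeg-tagged protein, that control should be nearly dark. In transiently transfected HEK293T cells, even EFS can apparently outpace degradation, so try UbC or miniCMV if it glows.

If spots remain absent, fix a sample and perform smFISH. Sparse FISH spots suggest poor expression, since RT-PCR can detect trace RNA or plasmid DNA, while overcrowded spots call for less RNA plasmid. Distinct FISH spots without matching protein signal suggest weak labeling, so check that the array has not lost repeats and matches the binding protein.

The best fallback is a stable, low-expressing line with a 24-repeat MS2 tag and nuclear-localized coat protein.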